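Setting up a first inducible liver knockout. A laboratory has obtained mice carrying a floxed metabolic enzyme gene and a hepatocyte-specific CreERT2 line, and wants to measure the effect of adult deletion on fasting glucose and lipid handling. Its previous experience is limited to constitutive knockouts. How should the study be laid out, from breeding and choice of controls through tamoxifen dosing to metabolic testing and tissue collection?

Breed flox/flox mice carrying one copy of CreERT2 to Cre-negative flox/flox mice, and give tamoxifen to both genotypes of littermates. Tamoxifen itself alters liver lipids and glucose handling, so these treated Cre-negative animals are your essential control. Add a smaller tamoxifen-treated Cre-only group to check for Cre effects. Plan on roughly 10 to 12 per genotype per sex, refined by a power calculation.

Pilot the induction with three or four mice per group. At eight weeks, give 75 mg/kg intraperitoneally for five days, using 20 mg/mL in corn oil, dissolved at 37°C away from light. Gavage also works and avoids leaving oil in the abdomen, whereas tamoxifen chow reduces food intake. Check liver transcript and protein or activity at two and four weeks, and recombination in muscle, fat, kidney and intestine. Include oil-only Cre-positive floxed mice to detect leakiness, housed separately because tamoxifen transfers between cage mates. Some intact allele will remain in liver DNA from nonparenchymal cells.

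For the main study, record baseline weight and fasting glucose, weigh daily during dosing and weekly afterward, and allow four weeks of washout. Then test at weekly intervals, blinded to genotype. Start with glucose, insulin and plasma lipids after a five to six hour morning fast, followed by glucose tolerance (2 g/kg orally) and lipid tolerance (10 µL/g olive oil, sampling over four hours). Add pyruvate tolerance if you suspect altered gluconeogenesis, or poloxamer 407 (1 g/kg) in a separate cohort for triglyceride secretion. Pilot any overnight fast, since the knockouts could become hypoglycemic.

Collect tissues a week after the last test, with the same fast and time of day, alternating genotypes. Take EDTA plasma, weigh the liver and immediately freeze pieces from a consistent lobe for lipids, glycogen, RNA and protein. Keep others in formalin for histology and OCT for Oil Red O. Confirm deletion in every animal, because hepatocytes that escaped can repopulate the liver.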